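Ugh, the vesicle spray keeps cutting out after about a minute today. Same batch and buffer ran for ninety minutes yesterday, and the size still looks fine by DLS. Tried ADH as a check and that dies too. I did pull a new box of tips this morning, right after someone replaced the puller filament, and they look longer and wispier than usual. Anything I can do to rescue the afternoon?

It's almost certainly the tips. A new filament heats differently on the same program, and long, wispy tapers have tiny openings that block easily. ADH dying too, with unchanged DLS, means your vesicles are very likely fine.

Try these in order, testing with ADH first:

- Use a tip from the old box, or borrow one. If it sprays for ten minutes, you have your answer.
- Clip the new tips under a microscope with fine tweezers or a ceramic tile, aiming for an opening of a few micrometres. Flick the liquid down to clear bubbles, start around 1 kV and creep up, adding slight backing pressure if needed.
- Pull a few more. On a Sutter, run a ramp test with your usual glass and shift the heat by the change in ramp value. If they're still wispy, lower it by 5 to 10 units at a time, and check that the filament is centred. Compare with one of yesterday's tips before making a whole box.

If you coat your tips, check that this batch got a proper layer, since poor contact also kills the spray quickly. Should a known good tip fail too, check the holder's electrical contact and clean the inlet.

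Keep the vesicles on ice meanwhile, and warn the other puller users that their programs will have shifted.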